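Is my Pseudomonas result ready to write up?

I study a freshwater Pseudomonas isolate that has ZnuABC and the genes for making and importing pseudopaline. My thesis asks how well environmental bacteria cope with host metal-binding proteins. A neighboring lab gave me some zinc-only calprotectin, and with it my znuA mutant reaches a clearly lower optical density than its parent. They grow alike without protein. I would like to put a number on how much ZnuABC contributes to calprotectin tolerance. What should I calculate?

A number taken from those plates could credit ZnuABC with a role it does not have against native calprotectin. The native protein has a second site that captures manganese and ferrous iron as well as zinc. Your variant leaves those other metals free, and they appear to hinder zinc uptake through broad-spectrum metallophores. Pseudopaline might cover fully for the missing importer under native protein and fail to do so under your variant. Here is how to find out.

1. Repeat the experiment with wild-type calprotectin. This matters most, and if you can run only one more series, make it this one.

2. Keep background metals identical throughout. One starting point is 38% tryptic soy broth in buffer with about 2 mM calcium and 1 µM each of added manganese and zinc, provided your isolate grows in it. Flooding the medium with manganese could bring the same problem back.

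3. Pick doses that take the parent from uninhibited to strongly inhibited.

4. Subtract blanks, then compute R = OD(with protein)/OD(without) for each strain. Your number is 1 − R(mutant)/R(parent), given separately for every protein and dose.

5. If you can get the variant retaining only the manganese/zinc site, test it alongside yours at equal concentration. Their nominal zinc capacities match, so a defect seen only with yours points to the freed metals.

6. If wild-type protein reveals no defect, include a pseudopaline-system mutant and a double mutant. Poorer growth of the double than of either single shows that the routes overlap.

7. To probe interference, titrate manganese and iron separately at fixed zinc and protein, and watch whether the defect widens. Interpret this cautiously, as these metals may harm zinc-starved cells in other ways.

The evidence for this effect is thin, comes from Staphylococcus aureus, and does not identify the metal responsible, so your isolate may differ. Keep your existing data as a measure of how much ZnuABC matters when other metals remain available.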